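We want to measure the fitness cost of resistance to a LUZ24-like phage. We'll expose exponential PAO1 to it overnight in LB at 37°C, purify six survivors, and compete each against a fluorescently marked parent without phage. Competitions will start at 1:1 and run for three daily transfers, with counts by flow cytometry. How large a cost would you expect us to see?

You may see none, for a reason unrelated to fitness. You are defining resistance as having survived an exposure. Wherever culture conditions reduce the molecule through which an agent attacks, many susceptible cells survive as well, and they are the ones that get picked.

These phages attach to Psl, a surface polysaccharide that is sparse on PAO1 growing exponentially in LB. Killing can be feeble there, probably as a result. Your six competitors could simply be the parent again, pulling the estimate towards zero and making resistance look free. I can't predict the cost in real mutants.

To get them, you need a medium in which the parent is cleared, since that can decide whether selection works. The LB problem isn't seen consistently across laboratories, so compare LB yourself with MOPS containing 20 mM acetate, calcium and iron. Track 10⁵ CFU/mL for 24 hours, with and without phage at MOI 1. If acetate clears, preculture in it and select with 10⁴–10⁵ cells and 10⁸ PFU per well for 36–48 hours. Streak independent survivors three times and confirm their resistance, still on acetate, before starting any competition.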